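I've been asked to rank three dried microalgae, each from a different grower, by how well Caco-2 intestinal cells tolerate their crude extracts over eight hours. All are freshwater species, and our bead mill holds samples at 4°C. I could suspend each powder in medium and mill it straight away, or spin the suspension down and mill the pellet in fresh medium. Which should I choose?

Most people would worry about cooking the extract, but the chilled mill covers that. What bothers me is that each species comes with its own production history. Whatever a specification leaves uncontrolled can vary with the maker, and its effects get credited to the thing on the label. Commercial preparations of the blood protein alpha-1-antitrypsin, for instance, differ in an inflammation assay at equal concentration, probably because purification leaves one chemical group in different states.

My uncontrolled variable is whatever dried onto the cells. Even freshwater algae grow in a nutrient solution, and milling straight away puts its remains into the lysate, where no spin or sterile filter will remove them. If those remains are harmful, tolerated doses could come out too low, by a different factor for each powder, and I might be ranking growers.

So I'll take the second route and do it twice. Much of a powder's apparent toxicity can be washable, possibly because of growth-medium salts, and removing it can raise the tolerated dose anywhere from twofold to a thousandfold. I'll mix gently at 10% w/v in isotonic medium, pellet at the lowest speed that works, repeat, and restore the starting volume before milling. Washed and unwashed extracts will run side by side in tenfold steps from 1% to 0.0001%. The saved washes will go on cells too, and if the last is still toxic I'll wash again.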